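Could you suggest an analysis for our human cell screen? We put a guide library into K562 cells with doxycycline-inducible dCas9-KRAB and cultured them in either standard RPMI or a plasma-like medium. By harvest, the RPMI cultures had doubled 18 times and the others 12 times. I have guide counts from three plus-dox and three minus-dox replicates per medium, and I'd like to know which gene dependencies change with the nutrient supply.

Guide depletion need not be proportional to population doublings. Escapers and count floors can flatten it, while knockdown lag delays it. Per-doubling scores can therefore differ for equally needed genes, and all your replicates will share the error.

Start by graphing RPMI log2 fold changes against the plasma-like ones. If they follow a straight line of slope 1.5, scale linearly. If not, I would proceed this way.

1. For well-covered guides, let b be that medium's mean minus-dox counts per million, and x the plus-dox value.
2. Calculate each guide's doublings, n = m + log2((x + 0.5)/b), with m set to 18 or 12.
3. Normalize the six plus-dox columns jointly with limma's cyclic LOESS to get n*.
4. Replace plus-dox counts with b × 2^(n* − m), scaled to their original depth and rounded.
5. Redraw the graph. Define exposure as dox status if the slope is now about one, or generations on dox if it remains 1.5.
6. Fit ~ medium * exposure in DESeq2 and test the interaction against an effect threshold.

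Evidence for this adjustment is limited, and it assumes most guides behave alike in both media. Verify your main hits with single-guide growth assays.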